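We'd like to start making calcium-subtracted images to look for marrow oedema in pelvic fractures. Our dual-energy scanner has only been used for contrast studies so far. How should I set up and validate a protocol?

Start with the vendor's unenhanced bone marrow preset, checking that you have the licence, and validate it against MRI.

- On dual source, use about 100/Sn140 or 100/Sn150 kV, matching your routine pelvic dose, with the pelvis centred within the dual-energy field.
- Reconstruct both energies at about 1 mm with a quantitative soft kernel. Read 2 to 3 mm colour overlays alongside bone images.
- Check with a pelvis-sized phantom that calcium rods subtract to their background value, adjusting the calcium ratio if needed. If you adapt syngo.via LiverVNC instead, first turn off its iodine beam-hardening correction, which can overadjust calcium's ratio for body size.
- Pilot 30 to 50 patients, including negatives, with STIR and T1 MRI within a few days and two blinded readers.

Compare sides and derive local thresholds, as published cutoffs transfer poorly. Sclerosis, red marrow, metal and adjacent cortex can mislead, so keep MRI for negative scans with persisting suspicion.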